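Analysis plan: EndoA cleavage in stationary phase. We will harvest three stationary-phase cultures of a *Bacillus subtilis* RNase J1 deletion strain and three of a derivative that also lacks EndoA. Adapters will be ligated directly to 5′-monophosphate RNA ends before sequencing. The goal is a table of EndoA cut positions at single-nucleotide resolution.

EndoA leaves unligatable 5′-hydroxyls, which in this strain become monophosphates when an unidentified activity removes two nucleotides. We therefore expect almost no reads at the first nucleotide after the cut (+1) and a clear peak at +3, so raw peak coordinates would misplace the sites.

For each EndoA-dependent cluster, we will provisionally assign +1 two nucleotides upstream of the first clear peak and treat later peaks as possible further trimming. We will confirm assignments by end-enriched sequencing with cDNA circularization, which detects 5′ ends regardless of phosphorylation.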